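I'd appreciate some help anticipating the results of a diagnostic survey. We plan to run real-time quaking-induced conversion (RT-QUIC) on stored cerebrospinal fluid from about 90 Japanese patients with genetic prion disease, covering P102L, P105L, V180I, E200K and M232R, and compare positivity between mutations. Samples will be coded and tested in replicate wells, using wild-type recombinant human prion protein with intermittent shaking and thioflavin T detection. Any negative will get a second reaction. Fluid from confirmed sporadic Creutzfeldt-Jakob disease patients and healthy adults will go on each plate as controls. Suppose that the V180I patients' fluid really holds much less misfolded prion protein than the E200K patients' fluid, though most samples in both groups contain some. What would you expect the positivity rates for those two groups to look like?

I start with what this assay was built around for spinal fluid: sporadic Creutzfeldt-Jakob disease, whose seeds readily convert normal-sequence protein. It relies on the seed being compatible with that substrate, and on the few microlitres in a well containing enough seed to start a reaction.

Could the V180I substitution break the first requirement? Single residues can create seeding barriers, and the sporadic disease controls wouldn't reveal one. But valine to isoleucine is a conservative change, and RT-QuIC is fairly tolerant of sequence differences, with even hamster substrate amplifying human seeds. E200K is also mismatched and seeds well. The V180I aggregate's particular fold could affect efficiency, but to overturn the comparison, a barrier would have to make V180I look lower when it really wasn't. Here it is lower by assumption, so any barrier would just widen the gap. I see no strong reason to make the mismatch the main explanation.

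Then I wonder whether amplification could erase the difference, turning any trace into a positive. That would require both groups to sit comfortably above the detection limit. Spinal fluid is a dilute source, though, and even sporadic cases often have only a modest number of seeding units per well. With much less than that, many wells will receive no effective seed or fail to cross the threshold in time. A second reaction will rescue some borderline samples, but not all.

So I'd expect high positivity for E200K, roughly 80–90%, and clearly lower positivity for V180I, perhaps a quarter to a half, although that range is a rough guess that depends on the size of the deficit. V180I positives should also tend to have fewer positive wells and longer lag times. I'd report these as rates of detectable seeding activity, remembering that many V180I negatives will still contain some misfolded protein.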